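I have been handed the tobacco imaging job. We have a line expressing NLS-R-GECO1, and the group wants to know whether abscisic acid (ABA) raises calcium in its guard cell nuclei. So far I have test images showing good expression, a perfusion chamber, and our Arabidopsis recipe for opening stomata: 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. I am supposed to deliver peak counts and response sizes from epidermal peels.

These traces arise because the sensor brightens whenever nuclear calcium rises, whatever the cause. I will therefore record what the bath does along with what ABA does. Our recipe looks harmless, but in Arabidopsis its 20 µM CaCl₂ is enough to drive repeated nuclear fluctuations, despite the high potassium. If I simply left the peels in it, I could count those as hormone responses, and the raised baseline would shrink my normalized amplitudes. ABA peaks are irregular too, so I could hardly sort them out afterward. I need to leave the calcium out while recording.

That reasoning rests on limited evidence with one sensor, and tobacco may differ. I will first run full-length recordings with and without CaCl₂, including a switch to vehicle alone. Without calcium I expect flat traces. If they wander, I will look for carryover and focus drift. I must also confirm that wild-type cells still respond to ABA.

If those checks pass, I will proceed as follows.

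1. I will open stomata in the complete recipe for three hours in light.
2. I will perfuse each mounted peel with the same recipe minus CaCl₂, without a chelator, and image every ten seconds for five minutes. Waiting peels will stay in complete buffer, since long withdrawal could weaken responses.
3. I will apply 20 µM ABA in that same recording solution for 45 minutes. Bringing calcium back here would give two stimuli at once.
4. I will end with five minutes of 100 mM CaCl₂ to see whether silent nuclei have a working sensor.
5. I will compute y = (F − F₀)/F₀, taking F₀ as the mean of the 30 baseline frames, and count rises and falls of at least 0.5, provided that clears my noise. I will also report area, summing (y₁ + y₂)(t₂ − t₁)/2 across consecutive frames.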